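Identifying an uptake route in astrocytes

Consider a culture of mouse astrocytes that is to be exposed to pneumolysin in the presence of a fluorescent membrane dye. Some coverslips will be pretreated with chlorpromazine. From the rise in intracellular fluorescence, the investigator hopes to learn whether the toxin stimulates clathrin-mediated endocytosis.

Each trace comes from cells that are internalizing membrane while coping with pores, and the drug can affect both. Chlorpromazine suppresses this uptake when pneumolysin is low. At higher doses it worsens cytotoxicity and no longer inhibits, so clathrin can be wrongly dismissed. Testing the agents separately misses this injury.

Work at about 1 hemolytic unit per ml. During uptake, score the fraction of propidium iodide-positive cells with vehicle, drug, toxin and both. If the pair adds damage, withhold judgment on the route and measure uptake and damage again with less toxin.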